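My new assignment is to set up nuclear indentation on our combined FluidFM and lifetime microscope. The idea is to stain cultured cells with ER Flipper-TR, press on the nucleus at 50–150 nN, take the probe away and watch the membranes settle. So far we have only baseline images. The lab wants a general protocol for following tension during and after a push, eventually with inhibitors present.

Tip shape is the decision that matters most. I cannot assume that taking the probe away simply removes the load. A pyramid leaving a deep indentation seems to add stress, so envelope and ER lifetimes climb further. Sharpened cylinders avoid that climb and act more locally, which can expose actin-dependent differences that pyramids obscure. I will order cylinders with a 1 µm opening and 50° bevel.

Next I need a force series at 1 µm/s, expecting cylinders to puncture around 10–50 nN. With hold time and pull-out speed fixed, I will image beforehand, throughout contact, straight after removal and five minutes later.

Envelope, ER and contact site each get a two-exponential reconvolution, with the short component fixed per image. Using the long component, I will calculate hold minus baseline, then first released frame minus last contact frame. A positive second difference cannot be passive relaxation, and I will compare it with untouched cells and cells kept indented equally long.

These expectations have a narrow experimental basis, so I will pilot them in our cells.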